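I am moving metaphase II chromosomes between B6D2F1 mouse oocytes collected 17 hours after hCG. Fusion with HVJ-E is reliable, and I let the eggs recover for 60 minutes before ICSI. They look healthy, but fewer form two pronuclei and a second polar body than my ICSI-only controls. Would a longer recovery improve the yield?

What stands out is that hour without sperm. Manipulation can activate eggs this old, even with HVJ-E, so meiosis may restart during recovery. Instead, inject intact recipients, immediately give 5–10 minutes in about 2.5 µM cytochalasin B, and exchange spindles without pausing. Expose half the karyoplast to HVJ-E for 40–60 seconds, press it to the recipient membrane for 3–5 minutes, and wash thoroughly once fused. Fertilization may then approach your controls. Results vary between laboratories, so compare both orders on age-matched eggs within sessions.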